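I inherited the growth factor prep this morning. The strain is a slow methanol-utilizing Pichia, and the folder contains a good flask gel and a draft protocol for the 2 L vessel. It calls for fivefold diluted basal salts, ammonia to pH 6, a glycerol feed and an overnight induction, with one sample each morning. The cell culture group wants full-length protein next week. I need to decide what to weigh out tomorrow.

The starting ammonium comes from neutralizing phosphoric acid, so a fifth of the acid leaves me only about 70 mM. My controller watches pH and won't necessarily maintain that. Proteolysis could start overnight and take everything before my morning sample, so I can't wait for symptoms. I'll weigh out 5 g/L ammonium chloride and add it before the ammonia and the cells. The evidence is informal and the starvation explanation unproven, so I'll also check ammonium and save gel samples every few hours once the glycerol feed starts.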